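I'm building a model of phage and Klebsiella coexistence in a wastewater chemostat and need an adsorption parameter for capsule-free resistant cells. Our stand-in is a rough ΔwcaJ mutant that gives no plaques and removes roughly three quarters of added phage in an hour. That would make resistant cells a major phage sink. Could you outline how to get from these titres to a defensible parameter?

First find out whether this mutant represents your resistant cells. A rough strain can retain large polysaccharide and adsorb most phage, while another that looks identical binds almost none. Your predicted sink could depend on which gene you deleted.

1. Assemble the parent, ΔwcaJ, at least one different capsule mutant and, ideally, a spontaneous rough isolate from the chemostat. This comparison matters most.

2. Extract about 10⁹ CFU of each with hot phenol and water. Remove protein and nucleic acid, precipitate with ethanol, ultracentrifuge to remove lipopolysaccharide (LPS), and dialyse.

3. Run 12% SDS-PAGE with alcian blue staining. Compare sizes, especially above 250 kDa, because totals can hide falling capsule and rising LPS. Silver-stain LPS separately.

4. At matched densities, follow adsorption for 60 minutes, including a 10-minute sample. Stop productive hosts before progeny emerge. Percent adsorbed is 100 × (1 − free titre / time-matched cell-free titre).

5. Record spots and plaques separately. Haze without plaques may reflect enzyme activity.

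6. Read the gel beside the curves. Rising adsorption confined to mutants with large polymer points to residual polysaccharide. Binding without detectable polymer warrants double mutants to test another receptor.

7. Complement the deletions and measure neighbouring gene expression. Identify any polymer with capsule antiserum or a specific depolymerase, since alcian blue also stains other material.

Then estimate each strain's rate constant as k = −ln(fraction free) / (cell density × time), over an interval with nearly constant density and log-linear decline. Use the value from cells resembling those in your reactor, with separate resistant classes if they differ.

The link between residual polymer and binding is correlational, and laboratories have had mixed results. These measurements will show whether it applies to your pair.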